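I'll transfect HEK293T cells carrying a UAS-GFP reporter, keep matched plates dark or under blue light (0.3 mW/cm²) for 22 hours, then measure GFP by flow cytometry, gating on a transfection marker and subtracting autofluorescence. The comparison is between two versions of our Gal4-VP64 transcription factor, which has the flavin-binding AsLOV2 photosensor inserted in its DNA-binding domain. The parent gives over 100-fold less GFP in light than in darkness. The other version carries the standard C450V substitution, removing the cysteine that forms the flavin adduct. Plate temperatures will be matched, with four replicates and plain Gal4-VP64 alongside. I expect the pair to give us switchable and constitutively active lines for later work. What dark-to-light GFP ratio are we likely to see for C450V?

The obvious guess is about one, since without the cysteine there's no adduct and the protein should stay in its active dark state. Let me see whether anything else could separate the plates. Heating is covered by matched temperatures, and gating and background subtraction deal with transfection and autofluorescence. General light toxicity or GFP bleaching would show up in plain Gal4-VP64.

But does losing the adduct make the domain blind? C450V should still bind flavin and absorb blue light. The adduct signals largely by protonating flavin N5, which rearranges hydrogen bonding at the neighbouring glutamine and ultimately loosens the Jα helix. Without the cysteine, excited flavin can instead take an electron from a nearby aromatic residue or a cellular reductant and form the neutral semiquinone. That is also protonated at N5, so it can drive much the same switch.

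Is your light too weak for that? At 0.3 mW/cm² you have about 7 × 10¹⁴ photons per square centimetre per second. With an absorption cross-section near 5 × 10⁻¹⁷ cm², each flavin is excited about twice a minute, or nearly 3,000 times in 22 hours. Even a one percent reduction yield would convert a molecule within about an hour. So the dose doesn't rule it out.

What matters then is how quickly oxygen reverses it. Reoxidation in seconds would leave little in the signalling state, whereas a lifetime of tens of minutes or more would let it accumulate. The cytosol supplies reductants, and oxygen can run low beneath a respiring monolayer, both of which favour accumulation. And the parent's hundredfold response at this dim intensity says your construct turns photoactivation into repression very effectively.

I can't get a precise ratio without those rates, and the substitution could also shift dark activity. Still, I'd expect C450V to remain clearly repressed by light, probably less than the parent, though results on whether this mutant still switches differ between labs. My rough guess is a dark-to-light ratio of order ten, with anything from a few-fold to near the parent's plausible.

Run the comparison as planned, but treat C450V as probably still switchable, and use plain Gal4-VP64 for the constitutive line unless the mutant's ratio turns out to match it.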